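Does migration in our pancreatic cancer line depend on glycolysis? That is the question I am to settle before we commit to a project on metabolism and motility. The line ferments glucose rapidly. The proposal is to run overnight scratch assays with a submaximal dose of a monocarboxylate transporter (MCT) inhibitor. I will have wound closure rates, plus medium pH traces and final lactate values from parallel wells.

Those traces arise as cells make lactic acid and pass it through MCTs, at a rate set by both permeability and the outward gradient. Lowering permeability need not lower production. In highly glycolytic pancreatic cultures, an acute cut of roughly 70–90% leaves overnight output almost intact. Lactate build-up may restore efflux, or permeability may recover. Either way, I could see normal migration and dismiss glycolysis without ever having slowed it.

Labs don't all see preserved output, so I must establish what happens in our line.

1. I'll quantify output first, since everything rests on it. Dense treated and vehicle cultures get 16 hours with only 2 mM HEPES and 2 mM MES as buffers. I'll add up the pH steps, each multiplied by buffering capacity, and verify the total against lactate. Both cultures slow as acid collects, so I'll compare full time courses.

2. I'll confirm the transport block. Cells with a pH indicator get five minutes in 30 mM lactate, then a 25-millisecond change to lactate-free solution, with inhibitor throughout. Slow exchange would underestimate permeability. I'll calculate P = intrinsic buffering capacity × initial rate of pH rise ÷ ([H⁺]in × [lactate]in), taking [lactate]in as 30 mM × 10^(intracellular pH − loading pH). I'll measure again next morning in case another isoform has taken over.

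3. I'll record intracellular pH at each dose used, because acidification itself slows glycolysis. Raising it in low-chloride medium at unchanged external pH tests its contribution. Acidic medium would confuse matters by also inhibiting MCTs.

4. If output stays down, I'll check cell numbers and tolerance of pH-matched L-lactate. Flux proportional to permeability at constant internal pH would support an export limit.

If output holds, I'll tell the group that this scratch assay hasn't tested dependence on glycolysis, whatever the wounds do, and we won't base the project decision on it.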